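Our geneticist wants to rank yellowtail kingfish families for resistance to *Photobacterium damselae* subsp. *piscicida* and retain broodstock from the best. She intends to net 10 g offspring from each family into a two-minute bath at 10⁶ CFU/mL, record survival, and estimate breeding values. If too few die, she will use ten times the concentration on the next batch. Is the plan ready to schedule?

A ranking from this bath could reward families that were merely lucky. The bacterium is lethal by injection but penetrates skin and mucus poorly, so briefly bathed small kingfish survive relatively well, without a consistent dose response between 10⁴ and 10⁷ CFU/mL. Her tenfold increase is unlikely to help.

A 1–2 mm tail cut under anesthesia before the bath makes mortality dose-dependent, although the ranking can then miss resistance acting at the skin. She should obtain ethical approval, titrate in cut, unvaccinated siblings, and challenge every family that way.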